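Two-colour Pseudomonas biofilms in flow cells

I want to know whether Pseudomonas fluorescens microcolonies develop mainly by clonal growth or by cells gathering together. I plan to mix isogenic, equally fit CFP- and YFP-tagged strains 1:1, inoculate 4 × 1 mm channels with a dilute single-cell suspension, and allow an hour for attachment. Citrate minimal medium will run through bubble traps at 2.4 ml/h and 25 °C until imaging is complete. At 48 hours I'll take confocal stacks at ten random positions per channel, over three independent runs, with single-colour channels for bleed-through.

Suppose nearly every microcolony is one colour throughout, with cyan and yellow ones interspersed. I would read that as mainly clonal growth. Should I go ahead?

I'll start with what gathering would look like. With a well-mixed 1:1 population, a colony assembled from ten independent cells has about a 0.2 percent chance of being one colour. Two founders would match half the time, but then the other half of the colonies would be mixed. Nearly uniform single-colour colonies therefore leave little room for aggregation, and the dilute single-cell inoculum makes pre-existing clumps unlikely.

Could the flow prevent a fair test? Through a 4 mm² cross-section, 2.4 ml/h gives a mean speed of roughly 0.17 mm/s and a wall shear rate of about one per second. That is gentle enough to permit surface movement and reattachment. Assuming a channel about 40 mm long, the medium is replaced roughly every four minutes, far faster than cells divide, so a suspended population is unlikely to build up. The whole run needs only about 115 ml per channel.

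There is also enough time for growth. With a rough doubling time of two to three hours, a single founder could produce thousands of cells well within 48 hours. A small gathering followed by extensive growth should still leave visible sectors, and one colour consistently taking over is unlikely with equally fit strains.

Oxygen deserves a thought because both fluorescent proteins need it to mature. It diffuses across a 50 µm colony in roughly a second, and fresh medium keeps arriving. Thick downstream colonies might still become dim inside, but this should affect both colours rather than make mixed colonies look pure. Your single-colour controls address bleed-through, while interspersed cyan and yellow colonies would show that both strains were locally available to mix.

I would go ahead as planned. I am quite confident that this pattern would indicate mainly clonal growth under these conditions, with little risk that substantial gathering had gone unnoticed.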